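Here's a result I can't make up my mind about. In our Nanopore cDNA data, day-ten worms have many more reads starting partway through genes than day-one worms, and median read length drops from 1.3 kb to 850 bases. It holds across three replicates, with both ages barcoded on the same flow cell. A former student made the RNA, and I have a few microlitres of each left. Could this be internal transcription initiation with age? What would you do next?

It could be, but my best bet is that the day-ten RNA is more degraded. Oligo(dT)-primed cDNA from broken transcripts gives both shorter reads and apparent internal starts. Sharing a flow cell rules out a run effect, but all three replicates could share an extraction problem, and old cultures bring tougher cuticles and dead animals.

The next possibilities are poorer reverse transcription from contaminants or unequal input, and a real shift towards shorter transcripts as the germline ages. I would work in this order.

1. Run 1 µl of each RNA on a Bioanalyzer Pico chip or high-sensitivity TapeStation, diluting as needed. Worse day-ten traces would largely settle it, although intact rRNA doesn't guarantee intact mRNA. Save the remainder.
2. Compare coverage within the same genes at both ages, grouped by transcript length, which removes the effect of changing expression. Breakage gives scattered starts and greater 5′ loss in longer transcripts. Initiation should give sharp, reproducible starts in particular genes.
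3. Repeat that using only reads with both end primers, identified with Pychopper, and compare the fraction carrying the SL1 or SL2 spliced leader. Template switching also happens on broken RNA, so primers alone don't prove a real 5′ end. Internal starts with a leader are much better candidates, especially near known promoter marks.
4. If the RNA is degraded, collect fresh, live worms of both ages, snap-freeze in TRIzol, bead beat with no predigestion and extract side by side. If it is intact, clean it up and remake the cDNA with matched input and PCR cycles. Add a long spike-in RNA at lysis for new extractions, or before reverse transcription for the old ones, to expose technical truncation.

If discrete sites survive, test a few by cap-dependent 5′ RACE on fresh RNA. Trans-splicing removes the original start of most worm mRNAs, so a firm claim would need capped nascent RNA mapping. Also check the student's notes for whether the ages were extracted or stored differently, including any warm detergent and proteinase K incubation to soften the cuticle. That step can degrade RNA while leaving yield normal, even if bead beating and a column follow, probably because nucleases stay active during slow lysis. Whether it affects old worms more is uncertain, so compare the traces from both ages.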